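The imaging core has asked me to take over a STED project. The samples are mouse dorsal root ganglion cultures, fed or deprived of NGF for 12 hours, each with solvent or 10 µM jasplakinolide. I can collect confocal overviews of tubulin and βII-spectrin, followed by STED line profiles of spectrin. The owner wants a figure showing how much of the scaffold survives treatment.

The 10 µM dose catches my eye. It leaves occasional spectrin-free lengths between well-ordered regions, whereas deprivation scrambles the pattern with coverage unchanged. Drawing STED profiles only where I see signal would hide that loss.

I'll draw my paths on tubulin, far from the somata, since limited evidence suggests proximal rings are weak even normally. Fed controls will test that choice. One panel will show the share of path length containing spectrin in confocal. Another will show profile autocorrelation at 190 nm minus that at 95 nm, with blank profiles both retained and removed.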